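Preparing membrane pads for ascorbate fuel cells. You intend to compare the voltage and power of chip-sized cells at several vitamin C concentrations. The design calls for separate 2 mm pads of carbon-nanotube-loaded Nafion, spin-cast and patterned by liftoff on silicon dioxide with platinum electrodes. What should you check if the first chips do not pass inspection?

**Check the resist height first.** A 1–2 µm layer looks ample beside a submicron film, but dry thickness is an incomplete guide for a coating applied wet. Resist about 15–20 µm thick helps Nafion lift off properly, though this is known only from informal experience. Pattern the openings in that much AZ 4620. Look for intact resist after coating and whole, separate pads with clean gaps after liftoff.

**If pads tear or come away, inspect a coated chip before stripping.** Where Nafion bridges the resist walls, try depositing less. That remedy is unproven, so inspect again and confirm that the film is still thick enough.

**If changing resist is costly, compare first.** When it would mean substantial development or losing needed resolution, coat test pieces carrying about 2, 7 and 15–20 µm of resist identically. Count torn, missing and bridged pads, and keep a thinner resist if it does as well. Should the thin pattern dissolve, try a solvent-resistant resist.

Where the change is easy, make the next batch with 15–20 µm.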